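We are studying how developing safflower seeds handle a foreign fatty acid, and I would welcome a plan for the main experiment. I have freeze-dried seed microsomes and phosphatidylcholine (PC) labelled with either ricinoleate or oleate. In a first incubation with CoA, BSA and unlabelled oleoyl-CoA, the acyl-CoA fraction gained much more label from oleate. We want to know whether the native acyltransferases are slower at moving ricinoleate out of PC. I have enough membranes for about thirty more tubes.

Measure the labelled free fatty acids as well as the acyl-CoAs in every tube. A weak acyl-CoA signal can mean either slow formation or fast destruction. In yeast microsomes, ricinoleoyl-CoA is hydrolysed about five times faster than oleoyl-CoA and gets little protection from BSA or an unlabelled trap, so nearly all of it ends up as free acid. That behaviour cannot be assumed for safflower, but you can check it directly.

1. Spend a few tubes incubating each labelled acyl-CoA with your membranes at the working BSA concentration. Measure how much remains, how much becomes free acid and how much enters other lipids.
2. For the transfer assay, start with 9 nmol labelled PC and about 40 µg microsomal protein. Add 200 nmol CoA, 1 mg BSA and 10 nmol unlabelled oleoyl-CoA in 100 µl phosphate buffer, pH 7.2, and hold at 30 °C for an hour.
3. Prepare matching tubes with dithionitrobenzoic acid (DTNB) in excess over free thiols to scavenge CoA. This matters because seed phospholipases can release the same acids directly. Tubes without added CoA are inadequate, as thioesterases can liberate it from oleoyl-CoA. Include heat-inactivated membranes as a blank.
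4. Partition with acetic acid and chloroform/methanol, retaining both layers and the protein.
5. Chromatograph the chloroform layer on thin-layer plates and count the free acids. Check triacylglycerol too, since seed membranes can use acyl-CoA to make oil.
6. Rinse the aqueous layer and protein three times with chloroform. Saponify, acidify, extract, separate and count their fatty acids.
7. Calculate CoA-dependent transfer as (acyl-CoA dpm + free acid dpm − control dpm) / specific radioactivity. With no empty-vector equivalent available, use the summed DTNB counts as your control.

Compare the two fatty acids using these totals. Treat them as minimum values if acyl-CoA is also entering other lipids, and as approximate if the DTNB background is high, since DTNB can also inhibit some enzymes directly.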